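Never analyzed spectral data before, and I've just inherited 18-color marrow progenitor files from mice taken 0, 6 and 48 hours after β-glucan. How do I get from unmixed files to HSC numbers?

Gate unmixed files much like conventional data, then scale by marrow counts.

1. In FlowJo or similar, set biexponential axes and exclude unstable flow using the time plot.
2. Inspect marker pairs for skewed negatives, which suggest unmixing needs repeating from the raw files.
3. Gate cells, singlets, live, lineage-negative, Sca-1⁺c-Kit⁺, then CD150⁺CD48⁻ HSCs, using fluorescence-minus-one controls if available.
4. Check each time point, because inflammation can raise Sca-1 and pull progenitors into the gate. Compare results without Sca-1, and add CD34⁻ if stained. If you have EPCR (CD201), report it separately. HSCs can downregulate it within hours of inflammation, so requiring it might undercount them at 6 hours.
5. Divide HSC events by live singlets and multiply by viable cells per femur. For example, 0.01% of 20 million is 2,000. Aim for at least 100 HSC events.

Ask now for the cell counts and whether samples were enriched. Without counts or counting beads, report frequencies only.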